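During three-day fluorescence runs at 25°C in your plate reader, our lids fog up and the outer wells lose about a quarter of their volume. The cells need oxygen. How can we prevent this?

Replace the lid with an optically clear, gas-permeable seal, and read from the bottom of a clear-bottomed plate if your model allows. These seals still pass some water vapor, so fill the perimeter wells with sterile water (200 to 300 µL in a 96-well plate) and use only the inner wells.

Fog forms when the cover is cooler than the liquid. If available, set the upper heater 1 to 2°C warmer, and keep the room near 20°C so the reader can regulate at 25°C.

If you must read from above or still lose too much, use a moat plate with a lid coated in 0.05% Triton X-100 in 20% ethanol and air-dried. Try a medium-only run first, weighing the plate before and after and checking background fluorescence.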